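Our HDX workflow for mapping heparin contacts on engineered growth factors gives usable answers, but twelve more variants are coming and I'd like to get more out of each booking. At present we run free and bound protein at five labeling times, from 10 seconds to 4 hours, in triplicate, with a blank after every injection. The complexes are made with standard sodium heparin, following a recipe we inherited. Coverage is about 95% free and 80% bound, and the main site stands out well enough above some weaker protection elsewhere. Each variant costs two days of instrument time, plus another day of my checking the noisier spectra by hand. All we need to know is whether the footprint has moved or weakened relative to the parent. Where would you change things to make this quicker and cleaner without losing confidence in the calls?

I'd try less heparin, cut to two labeling times and remove heparin before it reaches the columns, since it probably causes much of your lost coverage and manual checking.

- Titrate the inherited recipe without aiming for saturation. Long chains bind several proteins, and even equimolar heparin can spread protection and cost peptides. This doesn't hold for every protein, so pilot the parent at five and two proteins per chain beside your recipe, labeling for 30 seconds or less. Physiological salt may require more heparin. Choose the least that gives reproducible, localized protection with good coverage, then hold both concentrations fixed.
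- Choose the two times that best show the parent's footprint, including one at 30 seconds or less, since protection with limiting heparin may show only early. Keep triplicates, which takes you from 30 labeled injections to 12 per variant.
- Try protamine in the quench, or a brief cold anion-exchange cleanup, to capture heparin. Check recovery and back exchange on the parent first.
- Reduce sodium adducts by exchanging the heparin into ammonium acetate and diverting the trap wash to waste. A defined oligosaccharide, around eight to twelve sugars, is often cleaner still if it reproduces the footprint, though it may need to be in excess.
- Run blanks only between triplicate sets, provided measured carryover stays below a few percent with your usual washes.
- Review a fixed peptide panel covering the main site, weaker sites and a few unaffected controls. Screen the rest automatically for relocated protection.

Include the parent in every booking, and compare each variant's bound state with its own free state, since mutations alter digestion and exchange. Two variants a day may be achievable. Reserve the full time course and a gradual increase in heparin for ambiguous cases: restored protection that stays localized suggests weaker affinity at the same site.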